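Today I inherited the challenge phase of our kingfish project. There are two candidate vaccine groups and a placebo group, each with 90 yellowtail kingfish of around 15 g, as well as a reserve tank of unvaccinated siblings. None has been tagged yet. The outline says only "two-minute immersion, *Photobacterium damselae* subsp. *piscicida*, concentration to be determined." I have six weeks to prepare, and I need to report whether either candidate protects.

My first instinct is to work upward through concentrations, but how will the bacteria get in? A handful can kill when injected, yet they seem to struggle with sound skin and mucus. After two minutes, even at 10⁷ CFU/mL, I should expect only scattered placebo deaths, leaving the vaccines almost nothing to prevent. A small cut is what should make concentration matter, so I need to settle that first.

This week I will check that our approval allows wounding. If it cannot, I will ask to use intraperitoneal injection. I will also tag now, leaving at least two to three weeks for those holes to close.

At three weeks out, I will pilot cut reserve fish at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, about 20 per concentration split over two tanks, with intact siblings for comparison. The case for cutting rests on little evidence, and our isolate could differ, so I want to see a rising response in both replicates. I am after 60–80% mortality, probably at 10⁶–10⁷ CFU/mL.

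On challenge day, a colleague blinded to group will anesthetize every fish and make a single 1–2 mm scalpel cut on the tail. The fish will go directly into aerated challenge seawater for two minutes, and I will plate a sample to verify the count.

I can put 30 from each group into each of three tanks at 22°C, so tank differences affect everyone equally. Uninjured fish hardly ever pick this up from companions, but mine will have fresh cuts. I will therefore hold cut, sterile-bath fish both among them and on their own water to tell transmission from handling deaths. Any drops or bruises go in the log.

I will euthanize moribund fish and run kidney culture and PCR on them and all survivors. For each candidate, relative percent survival is 100 × (1 − vaccinated mortality/placebo mortality). My report must say that this model is unproven for vaccine testing and could miss protection in the skin.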